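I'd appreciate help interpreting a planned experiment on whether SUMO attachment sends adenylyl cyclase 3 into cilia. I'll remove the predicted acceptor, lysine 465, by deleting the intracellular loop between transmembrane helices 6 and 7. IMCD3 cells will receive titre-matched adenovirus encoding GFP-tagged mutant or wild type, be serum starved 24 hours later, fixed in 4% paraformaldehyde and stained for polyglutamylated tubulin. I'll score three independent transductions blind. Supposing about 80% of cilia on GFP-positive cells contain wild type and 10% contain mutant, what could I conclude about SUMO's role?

I first want to compare the size of the intended change with the actual one. The SUMO acceptor is one lysine in a protein of about 1,150 residues. Adenylyl cyclase 3 has two blocks of six transmembrane helices, and the stretch between helices 6 and 7 is roughly 350–400 residues long. It contains the C1 catalytic domain, which pairs with C2 in the tail. The deletion therefore removes about a third of the protein, including half the catalytic core and any trafficking signals there, and pulls the two membrane blocks together.

Could that alone take ciliary localisation from 80% to 10%? I think it easily could. Membrane proteins must pass endoplasmic reticulum quality control before reaching cilia, and one missing a whole domain is likely to be retained or degraded. I would expect poor ciliary delivery whether or not SUMO matters. Matching titres equalises gene delivery, and selecting GFP-positive cells confirms expression, but GFP can fluoresce while attached to a misfolded protein.

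I also wonder whether adenoviral expression saturates trafficking. That seems minor by comparison, since wild type reaches 80% of cilia at the same dose and timing, showing that the route works under these conditions.

I could conclude only that the deleted region is needed for normal ciliary accumulation, possibly just because it is needed for folding or export. The result would not establish a role for SUMO. I would instead make K465R in the full-length protein, plus a separate substitution of the consensus motif's acidic residue that leaves the lysine intact. I would confirm that wild type is SUMOylated and both mutants lose the modification, then check expression, surface delivery and cyclase activity. If both remain functional but miss the cilium, and inhibiting SUMO conjugation does the same to wild type, I would have good evidence for SUMO-dependent targeting.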